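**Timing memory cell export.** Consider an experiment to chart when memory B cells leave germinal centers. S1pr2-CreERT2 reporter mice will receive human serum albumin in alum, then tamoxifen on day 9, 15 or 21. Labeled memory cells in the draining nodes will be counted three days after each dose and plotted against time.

Such a curve can overstate export. The driver also marks activated B cells, and at early and late doses alike, about half of labeled memory can be little-divided and possibly of other origin. Outcomes vary by laboratory, so first stain the labeled cells. Unless memory is mainly switched or CD80⁺ PD-L2⁺ and activated cells are scarce, sequence the IgD⁺ memory, where abundant near-germline antibodies suggest a mixture. For a mixture, use a division reporter and plot only highly divided labeled memory. Alternatively, give up the unswitched cells and chart labeled IgM⁻ IgD⁻ memory as switched export.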